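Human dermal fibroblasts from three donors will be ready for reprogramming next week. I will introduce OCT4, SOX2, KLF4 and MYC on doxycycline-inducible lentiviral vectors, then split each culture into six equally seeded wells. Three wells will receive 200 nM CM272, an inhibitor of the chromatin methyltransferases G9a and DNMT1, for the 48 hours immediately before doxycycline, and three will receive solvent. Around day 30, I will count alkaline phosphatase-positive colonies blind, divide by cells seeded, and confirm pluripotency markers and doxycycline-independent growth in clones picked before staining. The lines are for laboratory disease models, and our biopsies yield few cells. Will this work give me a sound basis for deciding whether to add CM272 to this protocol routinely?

With so few cells per biopsy, what matters to you is how many usable lines you get from the cells you start with. CM272 could alter survival or proliferation as well as reprogramming itself, so extra colonies would not prove a chromatin mechanism. Dividing by cells seeded before treatment nevertheless captures the net benefit, including any toxicity, and that is the right quantity for your decision.

The drug might also loosen silencing of the lentiviral vectors and raise factor expression. Again, that would complicate a mechanistic explanation, but you would be using the same vectors routinely, so the gain would still be useful. Unequal delivery is not a serious alternative explanation, because you transduce each culture before splitting it.

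Alkaline phosphatase also stains some partially reprogrammed colonies, which means a treatment could increase the count without giving you more stable lines. Your picked clones address this directly. Pluripotency markers together with growth after doxycycline withdrawal show whether colonies from the treated and solvent wells have become independent of the introduced factors. Blind counting keeps your expectations from deciding borderline cases. Inhibiting DNMT1 raises the possibility of lasting methylation changes, but this is a brief exposure before weeks of extensive epigenetic resetting, and it gives little reason to demand more than the usual quality checks for laboratory disease models.

Donor variation could obscure a benefit if you pooled everything, but each donor supplies its own solvent comparison. The triplicate wells measure culture noise, while the three donors show whether the effect repeats. That may not resolve a small gain, though a substantial, consistent one should be visible, and that is the kind worth adding a routine step for.

I am reasonably confident that this will give you a sound basis for deciding, so go ahead as planned. A clear increase across donors, with clones that pass your checks, would justify adopting CM272 in this protocol.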